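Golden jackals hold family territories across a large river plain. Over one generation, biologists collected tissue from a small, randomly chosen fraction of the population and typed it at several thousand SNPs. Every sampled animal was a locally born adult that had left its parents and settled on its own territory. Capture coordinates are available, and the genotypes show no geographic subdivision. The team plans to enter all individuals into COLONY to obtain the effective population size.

The estimate follows from the chance that two animals share a parent. With Nm equally successful fathers, two random offspring have the same father with probability 1/Nm. With Nf such mothers, they have the same mother with probability 1/Nf. Unequal success raises these probabilities, and Nm and Nf then become effective numbers.

Let H be the fraction of pairs that are half siblings and F the fraction that are full siblings. Half siblings share one parent and full siblings share two, so

H + 2F = 1/Nm + 1/Nf.

Under random mating, Ne = 4NmNf/(Nm + Nf), which gives approximately

Ne = 4/(H + 2F).

This argument requires siblings to occur in the sample at their true frequency among recruits. Dense sampling of families with young still at home breaks that condition. Such data need close kin thinned within about one home range, with the distance checked against demography, because thinning farther can unexpectedly depress the estimate.

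These jackals, however, were drawn at random from adults that had already dispersed. There are no resident litters to thin, and therefore no exclusion distance to tune. Any siblings present reflect their parents' real success, and deleting them would discard the information on which the formula rests. The team's plan is right.

1. Check genotype quality and merge duplicate records of the same animal.
2. Choose informative SNPs that are not tightly linked, and set realistic error rates.
3. Keep all individuals together as one generation's sample.
4. Run COLONY's full-likelihood analysis with the mating system appropriate to the population.
5. Repeat with different random seeds to confirm convergence.
6. Report Ne with its confidence interval and the sample size. If the sample proves much smaller than Ne, it will contain few sibling pairs and the estimate will be imprecise, so more animals should be sampled.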